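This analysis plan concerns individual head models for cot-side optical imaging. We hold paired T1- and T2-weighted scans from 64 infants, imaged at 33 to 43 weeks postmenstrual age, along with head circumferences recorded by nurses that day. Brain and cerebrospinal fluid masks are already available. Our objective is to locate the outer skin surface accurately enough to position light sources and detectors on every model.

The conventional choice would be Betsurf with both contrasts, but adding T2 can more than double 95th-percentile scalp error in preterm and term infants alike. Our primary method will therefore be automatic T1 thresholding, which tends to avoid the largest misses. Betsurf on T1 alone will be the comparator.

After excluding cropped, motion-distorted or swollen scalps, we will select the cutoff maximising w0 × w1 × (m0 − m1)², with w denoting each intensity class's voxel share and m its mean. Masks will be filled in three planes and their one-voxel borders extracted. Removing brain and cerebrospinal fluid from the filled head will give a combined skull and scalp layer.

Because support for this choice is narrow, we will trace three infants at each of four ages, with two retraced independently. Bidirectional nearest-boundary distances will be summarised per infant as mean, 95th percentile and maximum, and plotted by age. Where means are comparable, smaller tails will determine selection. T2 will enter only upon demonstrated benefit. Model and nurse-recorded circumferences will be examined for correlation and systematic bias.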